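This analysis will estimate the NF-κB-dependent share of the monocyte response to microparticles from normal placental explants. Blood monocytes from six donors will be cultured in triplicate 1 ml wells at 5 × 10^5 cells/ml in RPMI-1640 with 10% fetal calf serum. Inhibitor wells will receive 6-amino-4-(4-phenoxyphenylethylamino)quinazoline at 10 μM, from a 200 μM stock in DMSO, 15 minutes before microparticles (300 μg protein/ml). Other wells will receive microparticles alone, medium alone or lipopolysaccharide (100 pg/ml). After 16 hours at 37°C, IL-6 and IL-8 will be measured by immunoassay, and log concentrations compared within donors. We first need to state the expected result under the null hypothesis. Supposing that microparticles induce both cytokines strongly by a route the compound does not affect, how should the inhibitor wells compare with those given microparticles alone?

Reaching 10 μM from a 200 μM stock is a 1 in 20 dilution, so each inhibitor well will receive 50 μl of DMSO, or 5% by volume. The wells given microparticles alone will receive none. Monocyte assays usually keep DMSO near 0.1%, and this is about fifty times that level.

That is enough to change the result. At roughly 1 to 2%, DMSO can already suppress inflammatory cytokine production, and 5% for 16 hours is also likely to injure or kill some of the cells. Both effects push in the same direction as NF-κB inhibition. Comparing within donors will not help, because the solvent accompanies the inhibitor in every donor.

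Even under the null hypothesis, therefore, the inhibitor wells should contain less IL-6 and probably less IL-8 than those given microparticles alone, possibly much less. The size of the fall cannot be predicted and may differ between the cytokines. As designed, a reduction cannot be converted into an NF-κB-dependent share.

We will instead prepare a 10 mM stock and add 1 μl per well, giving 0.1% DMSO, match that concentration in all comparison wells, and measure viability at 16 hours. Simply adding a 5% vehicle control would leave us measuring inhibition in compromised cells. With the revised design, the null expectation is an inhibitor-to-vehicle ratio of about one for both cytokines, or a within-donor log difference near zero.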